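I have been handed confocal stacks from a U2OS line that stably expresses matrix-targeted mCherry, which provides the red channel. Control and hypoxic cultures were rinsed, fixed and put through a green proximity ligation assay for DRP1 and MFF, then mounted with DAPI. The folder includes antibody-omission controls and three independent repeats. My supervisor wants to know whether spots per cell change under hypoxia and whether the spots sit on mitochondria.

Most people would take counts and location from these same cells, and I would like to do that too. Is there any reason to hold back?

There would be if the red signal came from MitoTracker Red CM-H2XRos loaded before fixation. That dye can reduce proximity ligation counts, and its uptake follows membrane potential, so the loss might differ between treatments. I would then count on dye-free coverslips and stain parallel ones for location and mitochondrial content.

Here the red signal is mCherry made by the cells. Nothing was loaded, so there is no dye-related loss to avoid, and I can use the stacks I have.

I will make whole-cell maximum projections, choose a common threshold from the omission controls, and divide spots by nuclei for each repeat. I will judge location in single planes, because projection can superimpose objects at different depths. I will also measure mitochondrial volume per cell from the red channel. If hypoxia changes it, I will report mean spots per cell divided by mean volume alongside the plain counts.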